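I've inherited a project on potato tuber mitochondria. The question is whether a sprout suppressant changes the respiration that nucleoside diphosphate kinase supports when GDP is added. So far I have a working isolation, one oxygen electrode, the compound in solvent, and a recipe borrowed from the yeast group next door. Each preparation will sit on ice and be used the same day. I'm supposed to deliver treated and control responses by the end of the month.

Before borrowing the recipe, I should allow for how it behaves in baker's yeast. There, the day's first GDP addition can more than double respiration, while later aliquots gain only about a quarter and keep doing so for hours. One such trace among three controls would make a harmless compound appear to remove over half the response. Drawing lots for the order would merely decide which group was inflated.

I don't know that potato does this. The evidence covers one yeast strain in one laboratory, and the suggested cause, loss of kinase-bound ADP, hasn't been tested. My first few preparations will go to solvent-only series, to check both the recipe and the time course. After that, I'll work as follows.

1. I'll use 10 mM phosphate and 2 mM magnesium, adding 2 mM ATP before 5 mM succinate for a steady baseline. Phosphorylation inhibitors stay out.
2. I'll give the first aliquot 1 mM GDP without treatment and report it by itself, whatever its size. Every trace gets a time since isolation.
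3. After 15–30 minutes, I'll start solvent traces, subtracting each baseline from its GDP rate. I need two consecutive differences within my usual repeatability. Waiting alone isn't enough, because it is unknown whether time or run order matters.
4. Once they agree, I'll interleave suppressant and solvent in balanced order and average only those runs. The remaining signal may be small, so its scatter will set the replication.
5. I'll run solvent again to see whether the level held.

If the response becomes weak, I won't immediately discard the preparation. I'll add 1 mM ADP after GDP, which in settled yeast mitochondria brings respiration to about twice baseline, though potato will need its own benchmark. Oligomycin should abolish the GDP stimulation, but that check goes at the very end, since residue in the chamber could imitate the drop.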